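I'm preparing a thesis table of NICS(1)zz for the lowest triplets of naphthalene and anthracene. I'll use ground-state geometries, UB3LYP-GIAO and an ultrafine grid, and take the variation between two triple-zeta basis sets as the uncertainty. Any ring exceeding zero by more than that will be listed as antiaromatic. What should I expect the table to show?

Notice that your uncertainty comes entirely from within one model. An interval built that way leaves out whatever the model gets consistently wrong, so clearing it is too easy. Lifespan researchers face something comparable when one cohort convincingly attributes a drug's benefit to slower aging and the next doesn't. Their intervals omit differences between cohorts, which probably shift the fit.

Your single cohort is UB3LYP. I expect it to list every ring as antiaromatic, with comfortable margins. That will be right for naphthalene and for anthracene's central ring, though the magnitudes will be inflated. For anthracene's outer rings, it will hide their essentially nonaromatic character.

I know that from the functional's behaviour, which the analogy couldn't predict and I can't explain. It puts these triplets roughly 10–30 ppm above full π-space CASSCF, even with negligible spin contamination. Build the table from state-optimized CASSCF-GIAO if you can, with all ten or fourteen π electrons and orbitals active; 6-311G(d) is feasible. Otherwise, add a UHF-GIAO column at matching geometry and basis, since UHF usually deviates the other way. Keep labels common to both columns, and mark modest values straddling zero as probably nonaromatic. Don't subtract a constant, because the discrepancy differs between rings and molecules.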